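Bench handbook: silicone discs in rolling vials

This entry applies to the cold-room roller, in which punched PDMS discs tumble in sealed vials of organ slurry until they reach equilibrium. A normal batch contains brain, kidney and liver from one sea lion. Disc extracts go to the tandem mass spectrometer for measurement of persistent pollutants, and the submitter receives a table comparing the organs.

Organs differ twofold or more in how much pollutant-bearing lipid they leave in silicone, regardless of fattiness. Anticipate gains near 0.6% from lean kidney and 0.3% from fattier brain.

1. Record each clean, dry disc's mass, m, on a microbalance, because gains are tiny.
2. After rolling, wipe, rinse, dry and reweigh it, because its fractional gain, f, cannot be borrowed.
3. Divide its blank-corrected analyte amount by m(1 + Kf) to remove the lipid's share. K is the analyte's lipid/PDMS partition coefficient; failing that, use 23.
4. Include blanks and replicates, because the anticipated gains rest on sparse evidence.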